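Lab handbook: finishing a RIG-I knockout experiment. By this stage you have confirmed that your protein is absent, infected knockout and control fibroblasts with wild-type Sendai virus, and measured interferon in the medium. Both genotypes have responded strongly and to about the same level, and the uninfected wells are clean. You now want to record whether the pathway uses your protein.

Writing "dispensable" now could dismiss a real contributor, because wild-type Sendai can hide partial defects.

1. Repeat alongside established C- or V-deficient Sendai, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Changing the stimulus matters most, as it can uncover the loss.
2. Measure IL-6, NF-κB activity and IRF7 activation, because these can fall while IRF3 behaves normally.
3. Restore the protein, because rescue ties a defect to the deletion.

Until then, record the role as unresolved. Evidence for such masking comes from one mouse adaptor, and its frequency is unknown.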